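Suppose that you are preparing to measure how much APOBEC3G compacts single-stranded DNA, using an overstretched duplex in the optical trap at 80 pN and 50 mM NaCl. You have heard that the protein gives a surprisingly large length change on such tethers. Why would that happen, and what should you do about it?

The change is roughly tenfold larger than on a lone strand, and the excess depends on the melted complement staying attached. A3G probably couples the strands so that each bears less tension, but this is unproven, and real compaction involving both strands remains possible.

1. Digest the complement at 50 pN with T7 DNA polymerase's exonuclease activity, because this removes the excess under either explanation.
2. Return to 80 pN in the original buffer and add 50 nM A3G, which nearly saturates the strand.
3. Calculate compaction from this shortening alone, since it belongs to one strand.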